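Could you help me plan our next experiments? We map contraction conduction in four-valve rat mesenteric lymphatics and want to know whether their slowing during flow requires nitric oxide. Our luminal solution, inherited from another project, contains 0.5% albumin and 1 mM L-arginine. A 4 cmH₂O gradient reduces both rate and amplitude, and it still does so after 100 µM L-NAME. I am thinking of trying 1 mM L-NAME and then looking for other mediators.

Hold off on both. Arginine competes with L-NAME and often defeats 100 µM, so your result leaves nitric oxide in play. At 1 mM, L-NAME progressively weakens contractions without any flow.

Simply removing arginine will probably lose the response, since healthy three- or four-valve segments rarely react to that gradient unsupplemented, apparently for lack of shear. Split the work instead.

1. Keep your present solution for conduction mapping, and call those responses arginine-enhanced.
2. Flush the lines with arginine-free albumin saline and mount fresh two-valve segments, most of which respond naturally.
3. Equilibrate them for 45–60 minutes at 37°C and 3 cmH₂O, then apply inlet/outlet pressures of 3/3, 4/2 and 5/1 for two minutes each.
4. Return to 3/3 and confirm at least 75% amplitude recovery within ten minutes.
5. Add 100 µM L-NAME to the bath for 20–30 minutes and repeat the pressures.

Experience with this approach is limited, so first confirm that short segments respond on your equipment. Pursue other mediators if inhibition survives blockade there.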